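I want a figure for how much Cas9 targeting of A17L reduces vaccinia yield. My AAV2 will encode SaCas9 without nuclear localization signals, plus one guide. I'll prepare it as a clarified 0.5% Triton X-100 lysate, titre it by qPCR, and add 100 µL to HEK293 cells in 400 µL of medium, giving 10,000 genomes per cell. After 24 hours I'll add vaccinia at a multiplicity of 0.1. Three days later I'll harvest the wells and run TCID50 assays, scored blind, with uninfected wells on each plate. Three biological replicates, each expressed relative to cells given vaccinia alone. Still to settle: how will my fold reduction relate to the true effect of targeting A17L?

The vaccinia-only comparison credits Cas9 with everything the AAV preparation does. Could the vector itself suppress vaccinia? AAV particles at this dose might have a modest effect, but the liquid carrying them matters far more. Diluting 100 µL of 0.5% Triton X-100 into 500 µL total gives 0.1%, roughly seven times its critical micelle concentration and enough to lyse HEK293 cells within minutes. Clarification does not remove it, and serum will not mop up that much.

The monolayer will therefore be destroyed before Cas9 is expressed or vaccinia is added. Titres will collapse with any guide, and the uninfected assay wells will not correct for this.

I need to purify the AAV free of detergent, confirm cell viability at 24 hours, and compare against identically prepared AAV-SaCas9 with a non-targeting guide at the same dose. That also accounts for any effect of the vector itself.

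As planned, my fold reduction will be huge, will reflect detergent killing the cells, and will give no estimate of the effect of targeting A17L.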